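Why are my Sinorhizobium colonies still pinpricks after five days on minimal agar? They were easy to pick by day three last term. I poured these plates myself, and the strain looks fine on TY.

My best bet is a missing or spoiled supplement, particularly biotin. Many Sinorhizobium strains need it or grow much better with it, and TY supplies it. Cobalt is next, since they need it to make vitamin B12, and a change of water or salts can remove the traces you were relying on. Compare your recipe with last term's, then add fresh biotin at 0.5 mg/L and cobalt chloride at about 10 µg/L after autoclaving, plus thiamine if you used it before.

Otherwise, suspect the preparation. Autoclaving everything together can precipitate metals and generate inhibitors, so add the carbon source, phosphate, magnesium, calcium and iron from separate sterile stocks once the agar is at about 55°C. Check that the pH is near 7, because these bacteria dislike acid, and that you included the nitrogen source.

For a quick test, spread biotin, cobalt, both or neither onto four of your existing plates, and streak washed cells on these and on a colleague's working batch. Use a light inoculum, since nutrients carried over from TY can hide a deficiency. Three days at 28 to 30°C should tell you.

If only the borrowed plate works, remake yours with their stocks and agar. If that fails too, go back to the freezer stock.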